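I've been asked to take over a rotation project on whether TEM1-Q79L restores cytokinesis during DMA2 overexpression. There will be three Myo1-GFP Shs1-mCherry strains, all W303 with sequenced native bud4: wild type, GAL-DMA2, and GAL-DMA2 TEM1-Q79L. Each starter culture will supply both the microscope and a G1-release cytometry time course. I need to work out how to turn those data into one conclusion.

Ordinarily I'd read movies and DNA profiles together, which misleads when the movies use repaired BUD4 and the profiles use the truncation. TEM1-Q79L restores septin loss and growth with both, but full division by cytometry only with the truncation. Here, each culture feeds both assays and every control shares the native allele, so combining them is sound.

I'll proceed as planned. If the suppressed cells clear septins, constrict and regain a normal 1C peak while GAL-DMA2 alone stays blocked, I'll report that cytokinesis is rescued in native bud4 W303.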